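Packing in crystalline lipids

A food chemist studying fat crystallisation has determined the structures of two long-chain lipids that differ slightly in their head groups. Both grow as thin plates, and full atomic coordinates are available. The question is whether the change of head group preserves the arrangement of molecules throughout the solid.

The customary test, a 15-molecule packing overlay in Mercury, may never leave one bilayer and so can overlook a change in stacking. Substituting XPac is insufficient, because alternate molecules can form a shared 3-D construct while those between them differ.

Isostructurality therefore requires two findings. The XPac construct, calculated from corresponding core atoms, must account for every molecule. A Mercury cluster of 20 to 30 molecules, with molecular differences allowed, must also superimpose in full. For long chains, choose the upper figure, and increase it if inspection shows the cluster still confined to a bilayer.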